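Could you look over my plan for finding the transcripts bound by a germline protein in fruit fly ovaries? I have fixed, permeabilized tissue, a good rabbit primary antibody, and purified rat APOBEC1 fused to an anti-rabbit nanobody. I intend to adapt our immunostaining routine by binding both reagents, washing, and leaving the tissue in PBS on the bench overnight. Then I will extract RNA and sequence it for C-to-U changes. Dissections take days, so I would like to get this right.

Move the overnight step to 37 °C and about 20 mM NaCl. Both the salt in PBS and the cool bench suppress this enzyme, so your routine could give accurate targeting with almost no edits.

That inhibition is reversible, which makes it useful earlier on. After the primary antibody, bind the fusion and wash off the excess in PBS on ice to limit premature editing. Titrate around 1 µg/mL, because too much or too little costs specificity. Rinse twice in cold 20 mM Tris pH 7.5, 20 mM NaCl, 5 mM DTT and RNase inhibitor, then warm the tissue in that buffer overnight.

Expect considerable background. Keep clusters found in all three replicates, subtract those in buffer-only samples, and look for enrichment of known targets over a control without primary antibody.

Labs differ in what they see, and the evidence for these limits is narrow. Before dissecting, try your batch on a test RNA at 20, 50, 75 and 150 mM NaCl. About one quarter editing at good sites is a healthy result.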